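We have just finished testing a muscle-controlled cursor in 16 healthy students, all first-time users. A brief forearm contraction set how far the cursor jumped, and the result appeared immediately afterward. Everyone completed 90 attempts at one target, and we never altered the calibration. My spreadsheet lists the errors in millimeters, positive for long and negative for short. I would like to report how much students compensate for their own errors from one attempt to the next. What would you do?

The most consequential choice is which attempts you analyze. Your students initially had to learn how much contraction the cursor needs. Those attempts tend to miss widely on one side, so including them would partly measure acquisition and bias the compensation rate downward.

Work backward separately for each student. Take attempts 81–90, fit a constant by bisquare robust regression, and save the width of its 95% confidence interval, 2·t(0.975, n−1)·SE, with n equal to the window length. Do the same for 80–90, 79–90 and so on through 1–90. The span with the smallest width is that student's steady state.

Mark it on a plot and verify that the errors hover around zero without a trend. Be wary of a very short span. Evidence for this rule is mostly simulated, so check that starting several attempts later changes the rate little.

Using only that span, robustly fit e[t+1] − e[t] = b0 + b1·e[t]. Publish −b1, its confidence interval and the attempt numbers. Call it an index and show shuffled-order values beside it, since independent noise alone gives roughly one.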